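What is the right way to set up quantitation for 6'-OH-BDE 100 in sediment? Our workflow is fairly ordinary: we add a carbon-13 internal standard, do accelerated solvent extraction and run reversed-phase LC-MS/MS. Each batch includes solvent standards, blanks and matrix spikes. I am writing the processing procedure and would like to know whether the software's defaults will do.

By default, software picks the single peak matching the solvent standard, which leaves part of this analyte uncounted. Native and carbon-13 forms both change into an unidentified OH-pentaBDE with the same transitions and slightly shorter retention. Accelerated solvent extraction boosts the change, making the product resemble a matrix interference. Your internal standard compensates only if both convert equally and enough parent survives to measure.

Have your procedure identify the product by comparing an extracted spike with a standard. Anchor both peaks to the labeled channel separately for each injection. Include a native peak only when it coelutes with its labeled equivalent and has the confirmation transition, and flag cases where only product appears.

Throughout the batch, use this area ratio:

R = (native parent + native product)/(labeled parent + labeled product).

Read the amount ratio from a curve built that way, then multiply by nanograms of label per gram of dry sample.

There is no established conversion fraction, and equal response is unproven. Check that both channels show similar product proportions, and report matrix spike recoveries to reveal remaining bias.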